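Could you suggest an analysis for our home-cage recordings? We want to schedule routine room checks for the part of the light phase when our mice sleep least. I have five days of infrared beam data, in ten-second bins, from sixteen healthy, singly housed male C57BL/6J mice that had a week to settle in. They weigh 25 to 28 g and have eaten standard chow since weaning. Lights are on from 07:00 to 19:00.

Scoring sleep from beam breaks becomes unreliable when you compare lean mice with obese ones, where it can hide extra sleep, or when diets have recently changed. Your animals are of normal weight and have always eaten chow, so the usual inactivity rule suits them. It agrees with EEG about 90% of the time in healthy lean mice.

1. Check for dead beams and logging gaps, and exclude periods when cages were open.
2. Find every run of at least four consecutive ten-second bins with no breaks, and score the whole run as sleep.
3. Sum those minutes in two-hour blocks, splitting any run that crosses a boundary. Percentage sleep is 100 × sleep minutes / usable minutes.
4. Average each block across the five days within each mouse, then plot the mean and confidence interval across the sixteen mice.
5. Choose the light-phase block with the least sleep, checking that existing staff visits do not explain the dip.

Describe the outcome as sleep estimated from inactivity. You do not need EEG for this decision.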